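A mortar and pestle can decide a magnetic resonance experiment. A dissolved radical boosts signals from fungal cell walls, but merely soaking the fungus may achieve nothing. Grinding it in the solution works, probably by bringing the radical close to tightly packed polymers.

Biochemists meet something similar when they use an RNA-cutting enzyme to ask whether RNA holds proteins together. Some complexes survive until salt is raised, probably because it loosens their packing. In each case, a sheltered target seems unresponsive.

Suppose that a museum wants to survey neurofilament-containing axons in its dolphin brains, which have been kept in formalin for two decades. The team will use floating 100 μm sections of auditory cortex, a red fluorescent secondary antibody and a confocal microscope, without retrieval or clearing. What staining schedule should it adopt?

Here again, something in solution must work its way into compact material. Antibody replaces the radical or enzyme, and cross-linked brain supplies the packing. Buried axons could stay dark, making the cortex look sparsely wired.

Grinding would destroy the anatomy, so the remedy comes from archived human brain, where repeated fresh antibody often rescues weak, superficial labeling. Slow diffusion and depletion are plausible explanations. For dolphins, both problem and remedy remain suspicions.

To test them, expose adjacent sections to ultraviolet light for 18–24 hours to dim their own fluorescence. Give them one, two or three 72-hour rounds of fresh primary, at about 1:200 and 4 °C, followed by two 2-hour rounds of secondary. Three is the starting recommendation for human sections this thick. Plot signal against depth, where incomplete entry should show as a central dip, and adopt the shortest schedule that removes it.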